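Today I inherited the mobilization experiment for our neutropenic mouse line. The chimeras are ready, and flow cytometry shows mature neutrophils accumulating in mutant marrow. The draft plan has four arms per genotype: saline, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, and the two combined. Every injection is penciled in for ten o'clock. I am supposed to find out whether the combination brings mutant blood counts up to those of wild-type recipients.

A rushed run could end with dead mice that I wrongly blame on the mutation or my injections. These doses can be quickly lethal when they coincide, even in wild types. I am therefore keeping AMD3100 at 10:00 and moving CXCL1 to 10:20, a spacing that has been tolerated. Saline will fill the empty slots in the other arms, and 10:20 will be time zero.

The warning has little evidence behind it, and not every lab sees the same thing, but waiting costs me almost nothing. I will verify the revised schedule in a few mice using our routes, with humane endpoints settled and uninterrupted observation after CXCL1. Any distress stops the work until I have revisited dose, route and interval.

I need a predose bleed and samples at one, two and three hours. Combination controls should rise about 10- to 14-fold, which is roughly additive, so I will start with double the single-drug dilution. I will divide each count by its own baseline, but judge rescue by absolute numbers, because neutropenic mice can show impressive ratios with few cells.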